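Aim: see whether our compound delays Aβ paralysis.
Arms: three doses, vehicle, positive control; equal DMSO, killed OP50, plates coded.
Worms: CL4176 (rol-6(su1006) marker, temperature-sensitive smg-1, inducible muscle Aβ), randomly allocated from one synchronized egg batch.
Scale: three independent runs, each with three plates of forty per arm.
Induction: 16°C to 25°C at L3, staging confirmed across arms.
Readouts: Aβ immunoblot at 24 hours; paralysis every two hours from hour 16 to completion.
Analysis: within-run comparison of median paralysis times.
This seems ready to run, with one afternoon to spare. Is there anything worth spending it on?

Starting as an egg, each worm has the same chance of landing in any arm, and it meets the same DMSO and dead food wherever it goes. Killed OP50 largely removes the possibility that bacteria metabolize the compound or that an antibacterial effect changes the diet. The compound could slow the worm's growth at 16°C, so that it reached induction younger and seemed protected, but you confirm staging across arms before the shift.

When the plate moves to 25°C, the agar takes a while to warm, smg-1 function falls and the Aβ transcript accumulates. Plates will warm at slightly different rates, though with coded, replicate plates in three independent runs, there is little reason for that to follow dose. A compound that interfered with induction could also delay paralysis simply by lowering Aβ. Your 24-hour immunoblot is there to show a substantial reduction, which would change the interpretation of a delay without making it unreal.

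From hour 16, the worm comes out to a cooler bench every two hours and is inspected or prodded. Those trips could postpone paralysis a little, but vehicle animals make them too, and fifteen plates per run is a manageable round. The worm also rolls, which would complicate a crawling-speed assay. Here every arm carries the same marker, and a moving roller is distinguishable from a paralyzed one, with coding keeping borderline calls from favoring treatment.

Finally, its paralysis is recorded in a two-hour interval. That could blur a very small delay, but scoring to completion means even a strongly protected arm yields a median. Comparing within runs absorbs shifts in timing between days, and the positive control tells you whether a negative result came from an assay able to show protection.

I don't see a gap that an extra afternoon of work would usefully close. Keep the afternoon and run the experiment as planned.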